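How can giving cells longer to respond produce fewer hits? In pooled screens of embryonic stem cells, strong differentiation factors alter expression within a day. The responding cells then grow poorly and die more often, and after several days their unchanged neighbours have crowded many out. In general, a late sample describes whatever has lasted, which may exclude the effect of interest.

Consider a worked case in insect cells.

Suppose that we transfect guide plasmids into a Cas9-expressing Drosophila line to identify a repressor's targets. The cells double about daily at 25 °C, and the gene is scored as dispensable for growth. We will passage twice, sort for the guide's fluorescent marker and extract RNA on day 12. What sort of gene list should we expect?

True knockouts are the responding cells here, and marked cells that retain function are their neighbours. Twelve days allow even a modest growth difference to change the mixture. A target that doubles in knockouts rises 40% in a pool that is 40% null, but only 10% once that share falls to a tenth. The knockouts might also compensate, so purer sorting need not help. We should suspect that the list will be misleadingly short.

In edited mouse progenitors, a strong response at days 3–5 can vanish by about day 7, even after sorting and for a dispensable gene. The cause is unsettled, laboratories report mixed results, and fly cells need their own test. Pilot days 2, 3, 4, 5 and 7 alongside day 12, each with matched controls and a measure of frameshifts or protein loss. Adopt the earliest reproducible time. Without a pilot, start at day 4, or day 2 for an essential gene, and regard an empty day 12 list as inconclusive.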